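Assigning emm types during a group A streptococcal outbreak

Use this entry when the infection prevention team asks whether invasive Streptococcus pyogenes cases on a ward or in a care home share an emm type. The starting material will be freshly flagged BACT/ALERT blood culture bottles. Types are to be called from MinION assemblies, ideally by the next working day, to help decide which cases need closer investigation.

1. Extract 1–1.5 mL of untreated broth with QIAamp BiOstic Bacteremia, within 28 hours of the flag. Resist removing human DNA first. Microbial DNA normally predominates, so complete removal would yield only about 60% more of it in the reads. MolYsis and QIAamp DNA Microbiome depletion has, in one laboratory or more, produced impure DNA and no usable sequence, which would leave every case untyped.

2. Clean with 1.8× AMPure XP if A260/230 is less than 2.2 or A260/280 is less than 1.8, since low ratios suggest contaminants.

3. Sequence up to about twelve rapid libraries together on R10.4.1. Avoid adaptive sampling, which leaves assemblies less complete by eight hours.

4. Strip human reads with NoHuman so that patient sequence stays out of the analysis, then assemble and query the emm database.

5. Confirm the first calls against typed isolates, because good species identification does not establish accurate emm typing.

6. Where coverage across emm is thin, extend the run or use a smaller pool. Report well-supported types, and refer matching cases for whole-genome comparison.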